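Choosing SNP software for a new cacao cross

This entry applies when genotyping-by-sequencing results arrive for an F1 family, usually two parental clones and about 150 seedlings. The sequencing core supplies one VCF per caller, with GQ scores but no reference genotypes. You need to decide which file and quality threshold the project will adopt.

1. Use whole outputs, because false heterozygotes mostly create SNPs at monomorphic sites, which shared segregating markers omit and strict GQ may not clean.
2. Classify by family-wide heterozygosity, since parental calls can fail. Assign AA×AA below 0.2 and AA×aa above 0.8. Otherwise assign AA×Aa, or Aa×Aa if minor allele frequency exceeds 0.37.
3. Total the parent and seedling calls incompatible with each class separately, including every minor-allele call in AA×AA, because otherwise similar callers can differ enormously there.
4. Repeat across thresholds and compare at matched numbers of AA×Aa plus Aa×Aa calls, because GQ scales differ.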